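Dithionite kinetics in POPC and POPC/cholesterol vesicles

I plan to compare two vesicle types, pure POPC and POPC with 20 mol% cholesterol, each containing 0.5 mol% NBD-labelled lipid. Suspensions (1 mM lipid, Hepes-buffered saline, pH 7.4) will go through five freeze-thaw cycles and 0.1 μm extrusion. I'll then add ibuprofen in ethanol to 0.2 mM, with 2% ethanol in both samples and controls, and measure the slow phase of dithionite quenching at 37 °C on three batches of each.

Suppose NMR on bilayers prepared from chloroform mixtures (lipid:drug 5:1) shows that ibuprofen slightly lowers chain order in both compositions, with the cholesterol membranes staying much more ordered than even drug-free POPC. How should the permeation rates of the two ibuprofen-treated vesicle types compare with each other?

Dithionite should permeate the ibuprofen-treated POPC/cholesterol vesicles more slowly than the ibuprofen-treated pure POPC vesicles, giving a smaller slow-phase rate constant.

The fast phase reflects reduction of NBD in the outer leaflet, while the slow phase mainly reflects dithionite crossing the bilayer to reach the inner label. Cholesterol packs the chains more tightly and makes the transient defects that admit ions less frequent. Ibuprofen loosens that packing slightly, so it may raise each rate above its own ethanol control, but your NMR result indicates that most of cholesterol's ordering effect survives.

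You might wonder whether that result carries over, since the NMR samples contain premixed drug and the vesicles receive it from outside. To reverse the ranking, external addition would have to disrupt the cholesterol membranes far more than premixing does. That is unlikely. Ibuprofen is a small amphiphile that exchanges readily between water and fluid bilayers, and its neutral form crosses quickly, so it reaches both leaflets by either route. The nominal lipid:drug ratio is also 5:1 in both experiments. In the dilute vesicle suspension, much of the drug will remain in the water, making its effect smaller if anything, and cholesterol tends to reduce uptake further. The 2% ethanol is common to all samples.

The order parameters cannot give you the exact fold difference, but the cholesterol vesicles should remain clearly less permeable.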